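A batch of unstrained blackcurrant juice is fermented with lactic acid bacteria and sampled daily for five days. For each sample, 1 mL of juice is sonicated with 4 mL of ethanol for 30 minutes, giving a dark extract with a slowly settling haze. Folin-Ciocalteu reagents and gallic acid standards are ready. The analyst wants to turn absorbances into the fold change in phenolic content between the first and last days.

The settling haze is the important detail, because it means that some reactive material may remain on particles despite extraction.

Let D be the dissolved response and P the response the particles can contribute. Reading a cloudy reaction gives D + P plus scattering. Clarifying before the reaction removes the scattering but leaves only D, whether you use a membrane or a fast spin. Clarifying afterwards should give D + P, provided the colour passes through the filter.

The fraction lost by early clarification is therefore f = P / (D + P), which can be around a fifth to a third. It follows that:

Apparent fold change = whole-extract fold change × (1 − final f) / (1 − initial f).

The loss cancels only if f stays constant. Fermentation may alter it, so a real rise can nearly vanish, and no fixed multiplier restores it. Replicates share the loss, while standards and soluble spikes escape it.

The procedure follows from this. Mix the solids back in before diluting or sampling, and let the cloudy aliquot react completely. Filter through 0.22 μm Nylon 66 and promptly measure at 760 nm, offsetting start times so that all tubes react equally long. Do the same with standards and reagent blanks. Inverting the calibration line gives:

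Gallic acid equivalents = dilution factor × (blank-corrected absorbance − intercept) / slope.

Divide the last day's value by the first day's.

This model is plausible but thinly tested, so check its assumptions. Filtered and unfiltered reacted standards should match, as should results from two dilutions. A filtered sample blank without colour reagent shows the berry's own absorbance. Estimate f on split first and last extracts as 1 − result clarified before / result clarified after. If it is negligible, either order serves. Both D and P may include reductants other than phenolics.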